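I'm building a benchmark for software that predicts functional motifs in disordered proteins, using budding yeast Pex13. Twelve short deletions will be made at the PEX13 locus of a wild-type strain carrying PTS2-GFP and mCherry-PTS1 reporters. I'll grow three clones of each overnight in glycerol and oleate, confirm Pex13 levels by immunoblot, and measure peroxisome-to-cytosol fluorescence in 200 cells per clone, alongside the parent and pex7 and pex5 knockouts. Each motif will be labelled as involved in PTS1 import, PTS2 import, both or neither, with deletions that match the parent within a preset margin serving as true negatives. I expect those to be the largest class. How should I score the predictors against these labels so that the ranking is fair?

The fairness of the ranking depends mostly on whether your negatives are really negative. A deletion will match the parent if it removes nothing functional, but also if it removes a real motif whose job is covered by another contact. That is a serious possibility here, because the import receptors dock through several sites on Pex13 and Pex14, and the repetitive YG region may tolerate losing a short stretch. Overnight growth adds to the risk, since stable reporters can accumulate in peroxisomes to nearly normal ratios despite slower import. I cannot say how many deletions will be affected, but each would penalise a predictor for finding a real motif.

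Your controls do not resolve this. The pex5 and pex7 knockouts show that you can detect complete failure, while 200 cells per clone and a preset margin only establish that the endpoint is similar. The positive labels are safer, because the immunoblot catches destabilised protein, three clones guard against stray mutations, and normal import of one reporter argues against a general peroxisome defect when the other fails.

It is also worth asking whether the receptors limit import in these cells at all. If they are in excess, a motif needed to reuse them could be lost with no visible effect on cargo. Nothing in your design predicts that excess, but it has been found experimentally for Pex7, though the evidence is limited. Wild-type cells manage with around ten times less, and a Pex13 deletion that seems harmless can then fail badly at PTS2 import.

I would treat parent-like deletions as unlabelled and retest them with Pex7 reduced to a level at which the parent still imports, checking by blot that the reduction is comparable. Those that selectively lose PTS2 import join the positives, annotated as required when receptor is scarce. The others stay unresolved, because overlapping contacts could still cover for them. Score predictors by how many confirmed motifs they recover while flagging the same fraction of disordered residues. Report a tie whenever one motif decides the order, and make no claim about specificity.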